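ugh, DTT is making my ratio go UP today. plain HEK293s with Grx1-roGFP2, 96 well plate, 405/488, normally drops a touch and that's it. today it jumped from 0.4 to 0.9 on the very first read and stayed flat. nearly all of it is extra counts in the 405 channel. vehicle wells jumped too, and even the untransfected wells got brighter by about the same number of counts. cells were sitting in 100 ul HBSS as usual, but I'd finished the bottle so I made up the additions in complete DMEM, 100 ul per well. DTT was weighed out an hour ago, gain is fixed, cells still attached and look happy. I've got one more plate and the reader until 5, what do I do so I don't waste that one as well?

It's almost certainly the DMEM, so make up the next additions in HBSS. Complete medium fluoresces under 405 excitation, and the same jump in vehicle and untransfected wells shows that you added background. Your DTT and cells are probably fine.

1. Borrow some HBSS, or use PBS with calcium and magnesium, ideally with 5 mM glucose. Either is fine for a short run. If you switch buffer, wash the cells into it too and allow 10 to 15 minutes to settle.
2. Before touching the cells, read empty wells loaded with 200 µl buffer, 200 µl buffer with DTT, and 100 µl buffer plus 100 µl complete DMEM. Only the last should show the big 405 signal.
3. Remake all additions, including vehicle, at 2x in the clean buffer. Keep your usual DTT dose and gain.
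4. Take a baseline, then try just two DTT wells, two vehicle wells and an untransfected well for each. Within five to ten minutes you should see the usual small dip with DTT and little change with vehicle. If so, run the rest.
5. Finish a few DTT-free wells with 0.5 to 1 mM diamide or 1 mM peroxide. The resting sensor is almost fully reduced, so oxidation is the clearer check that it responds.

If there's no suitable buffer anywhere, pool a little HBSS from spare wells on the unused plate and add 10 µl of 11x stock per 100 µl.

Keep the first plate's data, too. Subtract the matching untransfected wells from each channel at each time point, then recalculate the ratios. The small DTT dip may be lost in the noise, but larger responses may well be recoverable.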